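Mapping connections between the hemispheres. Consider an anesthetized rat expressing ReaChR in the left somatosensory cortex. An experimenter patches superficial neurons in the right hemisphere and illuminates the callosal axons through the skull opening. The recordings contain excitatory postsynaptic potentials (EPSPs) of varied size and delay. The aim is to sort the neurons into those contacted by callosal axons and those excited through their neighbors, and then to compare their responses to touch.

The sorting can be done with tetrodotoxin (TTX) alone. In slices, TTX silences light-evoked release, and 4-aminopyridine (4-AP) is added to rescue the direct component. In the living brain under strong light, direct EPSPs survive TTX while relayed ones disappear. Presumably the opsin depolarizes terminals enough to release transmitter without spikes. Importing the slice recipe therefore adds a convulsant needlessly, and its low TTX dose might leave deep neurons able to relay excitation.

Begin by measuring each cell's EPSP amplitude and onset latency. Deliver 2 ms flashes, individually and in brief trains, at around 20 mW in a spot 400 µm across. Weak illumination can make direct responses start late.

Next, cover the exposed cortex with 1 mM TTX, about a thousand times the bath concentration. Wait until current injection fails to produce spikes, and replay the flashes. Score a remaining EPSP as a connection and a vanished one as no detectable direct input.

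In a subset, verify that topical 20 mM NBQX with 30 mM AP5 removes the remaining response. Afterward, inspect the right hemisphere for opsin-expressing cell bodies, whose local synapses would also pass the test.

With about 15 cells scored, plot their pre-drug latencies by group and place a boundary where it divides them best. Direct responses should start within roughly 5 ms. Further neurons can then be sorted by latency under the same light, leaving their touch responses intact. If the distributions overlap broadly, record touch responses first and finish each experiment with TTX.

Support for this procedure comes from mouse motor cortex, and weak connections may escape it, so check that it recovers a well-established projection in the rat. Should that projection fail in TTX, examine light delivery and expression before considering 4-AP. Deeper cells, dimmer light or poorer expression call for a fresh calibration.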